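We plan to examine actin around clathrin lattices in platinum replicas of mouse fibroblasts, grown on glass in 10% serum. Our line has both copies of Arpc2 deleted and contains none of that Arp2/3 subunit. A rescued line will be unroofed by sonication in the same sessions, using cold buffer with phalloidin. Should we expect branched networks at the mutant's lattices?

Most people would worry about sonication stripping actin away, but your rescued cells get the same handling and would reveal that.

A subtler issue is using a disabled system as a zero, since whatever activity remains can do considerable work. With the inhibitor CK-666, your medium would matter: cells in 2–10% serum keep abundant branched actin, possibly because serum counteracts the drug or stimulates Arp2/3. Drug experiments therefore need 0.1% serum, starved controls and verification in the micrographs.

All of that requires a complex still capable of working. Your cells lack a core subunit essential for branching, so serum has no functional complex to stimulate and no drug to counteract. Expect unbranched filaments without Arp2/3 branches in the mutant, and branched networks in the rescue. Keep both lines in their usual 10% serum.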